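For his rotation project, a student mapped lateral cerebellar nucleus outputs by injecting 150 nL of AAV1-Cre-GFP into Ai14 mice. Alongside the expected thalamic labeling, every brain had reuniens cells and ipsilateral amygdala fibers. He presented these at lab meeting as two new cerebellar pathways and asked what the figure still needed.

Most people would first show that every injection looked contained. However, virus can still infect parabrachial neurons, probably along the superior cerebellar peduncle, and label their reuniens and amygdala targets in every mouse.

He should image nuclear GFP throughout the ipsilateral parabrachial nucleus, injection core and ventrolateral thalamus at identical settings. As a rough guide, parabrachial cells as bright as the core suggest direct infection. He should exclude mice with substantial infection or robust parabrachial output labeling, and call both pathways unresolved until retrograde tracing or another independent method confirms them.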